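When you validate NK-92 cells transfected with CD16A, you might expect the V-specific antibody MEM154 to tell you which variant they carry at position 158 (176 counting the leader peptide). Cells that are 3G8-positive but weak with MEM154 would then be 158F. However, MEM154 stains NK-92 transfectants weakly even when they express 158V and are clearly 3G8-positive, and it separates V from F poorly. Expect a signal no more than about five or six times the isotype control. Weak staining therefore does not establish 158F.

This holds for plasmid-transfected NK-92 cells grown in 100 IU/mL IL-2. On fresh primary NK cells, the same reagent can clearly distinguish donor genotypes, so the usual approach still has its place there. Correct donor typing does not validate it for your cell line, though. Whether it types other host lines or CD16-low primary cells isn't established, so check those too.

The likely reason is that the transfectants carry too little receptor. Primary NK cells can stain roughly ten to a hundred times more brightly for CD16. Withdrawing IL-2 overnight also raises MEM154 and 3G8 staining together in most, though not all, transfectant lines. It isn't established that higher expression or brighter detection restores typing. The following advice works whatever the cause.

To assign the variant, start by sequencing the construct or the line's cDNA. Use deep sequencing of cDNA for co-transfected lines, because the two variants can be expressed unequally. You can tell it is working when samples of known genotype give the expected bases and your no-template and no-reverse-transcriptase controls are clean.

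Sequencing does not measure surface protein, so use 3G8 to establish surface expression. It gives a much stronger signal than MEM154 on these transfectants and detects both variants. It binds V more strongly than F, but it does not tell you which is present.

If you want to type by flow cytometry, first stain sequence-verified V and F lines in your own host with titrated MEM154, 3G8 and isotype controls. Compare them at similar 3G8 signal, though it isn't established that this matching or a MEM154-to-3G8 ratio permits typing. If the controls separate reproducibly, use MEM154 for single-variant lines in that host at that expression level. If they overlap, you lack those controls, or your line may carry both variants, treat weak staining as uninformative and call the variant from its sequence.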